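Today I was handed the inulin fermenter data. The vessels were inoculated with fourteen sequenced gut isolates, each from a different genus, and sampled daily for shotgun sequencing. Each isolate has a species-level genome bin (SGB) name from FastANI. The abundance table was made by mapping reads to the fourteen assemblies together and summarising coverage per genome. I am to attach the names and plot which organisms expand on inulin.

Could an isolate be listed in this table under some other identity? That happens with marker-based profilers such as MetaPhlAn, whose markers can put an organism in a different SGB from its nearest whole-genome match. With such a table, I would profile simulated reads from the isolates before trusting a join.

These abundances, though, came from mapping to our own assemblies. Each row already belongs to a particular isolate, and the SGB name is only a caption. There is no second assignment to reconcile, so simulating reads for a profiler would tell me nothing about these numbers.

I will join the names by assembly identifier and confirm that all fourteen match exactly once. For each sample, I will divide each genome's mean coverage by the sum across genomes. Then I will plot those shares by day, keeping the vessels separate, and compare them with their starting values. The legend will say that these are relative abundances, because a rising share alone does not establish a rise in cell numbers.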